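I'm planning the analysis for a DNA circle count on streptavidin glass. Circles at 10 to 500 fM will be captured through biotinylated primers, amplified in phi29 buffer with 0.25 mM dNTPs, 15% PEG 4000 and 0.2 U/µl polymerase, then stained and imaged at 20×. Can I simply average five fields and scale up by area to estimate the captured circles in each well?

People will warn you about overlapping spots, but your highest concentration is well below the roughly 10 pM at which merging becomes a problem.

Scaling up does require each object grown on the surface to register once, and objects that spread out can be missed or split. Rolling circle products behave that way on streptavidin glass in plain phi29 buffer, probably because they stick while growing. Your mix, however, already contains 15% PEG 4000, the condition that gives about one bright, round spot per captured circle. They keep that shape through the washes.

So yes, use the ordinary calculation. Choose five fields without regard to how they look, apply the same detection settings throughout, and multiply the mean count by well area divided by field area. Report that as your estimate of captured circles.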